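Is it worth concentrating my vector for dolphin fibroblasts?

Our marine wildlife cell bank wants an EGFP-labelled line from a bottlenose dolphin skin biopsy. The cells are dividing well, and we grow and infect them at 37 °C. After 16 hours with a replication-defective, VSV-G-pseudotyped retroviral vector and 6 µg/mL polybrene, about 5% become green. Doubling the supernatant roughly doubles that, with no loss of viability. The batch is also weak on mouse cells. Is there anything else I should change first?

Go ahead and concentrate it. Infection temperature would be the first thing to check with reptile cells kept near 26 °C, because mammalian retroviral vectors deliver poorly in the cool and a single night at 37 °C can help considerably. Your cells are already infected at 37 °C, so that cause is absent. The dose response and the weak result on mouse cells both point to low titre. Concentrate the stock at biosafety level 2, titre it again, and use the dose giving the most healthy green cells, leaving the temperature unchanged.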